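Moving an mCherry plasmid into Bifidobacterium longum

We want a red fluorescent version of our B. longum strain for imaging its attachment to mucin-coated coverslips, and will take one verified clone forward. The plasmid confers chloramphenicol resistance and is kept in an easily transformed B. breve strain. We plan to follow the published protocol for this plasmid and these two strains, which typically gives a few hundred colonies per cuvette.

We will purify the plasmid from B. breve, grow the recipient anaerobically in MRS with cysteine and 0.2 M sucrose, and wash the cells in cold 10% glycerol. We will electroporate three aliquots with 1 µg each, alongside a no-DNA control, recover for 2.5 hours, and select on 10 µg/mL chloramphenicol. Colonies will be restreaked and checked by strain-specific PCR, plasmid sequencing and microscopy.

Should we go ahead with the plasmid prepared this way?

The main reason plasmid source matters in bifidobacteria is restriction. DNA from B. breve carries that strain's methylation pattern, and your B. longum may cut sites that are left unprotected. Much of the microgram could be destroyed on entry, with only the few molecules that escape giving colonies. However, the protocol you are following uses this plasmid and these two strains, so its few hundred colonies per cuvette already include that loss. You need one clone, and even a tenfold worse result should leave plenty across three cuvettes.

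It is reasonable to ask whether the colonies that get through are the ones you want. Selection could favor plasmids that have lost part of the mCherry cassette while keeping resistance, but sequencing and microscopy will catch those. Spontaneously resistant cells should show up on the no-DNA plates and would fail the plasmid check. Live B. breve is very unlikely to come through a plasmid purification, and restreaking followed by strain-specific PCR covers that anyway.

A subtler possibility is that electroporation picks out unusual recipients, such as cells with a defective restriction system or a thinner polysaccharide coat. The latter could matter for mucin attachment. Still, a reproducible yield in the hundreds is quite ordinary for this genus, and nothing you describe suggests that only rare variants take up the DNA. I wouldn't redesign the transfer around that. Once a plasmid has replicated in B. longum, it carries the new host's methylation, so its time in B. breve should leave no lasting mark on your clone.

The one thing that could make a good clone look bad is that mCherry needs oxygen to form its chromophore and is dimmer in acid. Cells taken straight from anaerobic, spent MRS may look dark, so wash them into neutral buffer and give them an hour or so in air before judging fluorescence.

Yes, go ahead with the plasmid purified from B. breve. I think you are very likely to get your clone on the first attempt.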